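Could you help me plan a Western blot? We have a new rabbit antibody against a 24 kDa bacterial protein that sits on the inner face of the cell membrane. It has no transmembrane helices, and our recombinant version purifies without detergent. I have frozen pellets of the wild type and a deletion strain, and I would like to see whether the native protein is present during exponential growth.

A band appears only if the protein survives sample preparation, enters the gel, transfers and binds antibody. Boiling in SDS buffer can break that chain, possibly through aggregation, even for a small, soluble membrane-associated protein. Evidence for this in proteins like yours is thin, so make your first blot a direct test.

Sonicate both strains on ice with protease inhibitors, since you cannot count on heat for lysis or protease inactivation. Add reducing Laemmli buffer and divide each extract. **Leave half at room temperature for 10–15 minutes and heat half at 95 °C for 5 minutes.** Promptly run equal amounts on one gel, with recombinant protein treated both ways.

Look for a band that is absent from the deletion strain, allowing for odd migration in unheated lanes. If it appears only without heating, boiling gave a false negative. If boiling works equally well, keep it. If neither works, try an unboiled membrane fraction and spike recombinant protein into unboiled extract to find your detection limit before reporting "not detected."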